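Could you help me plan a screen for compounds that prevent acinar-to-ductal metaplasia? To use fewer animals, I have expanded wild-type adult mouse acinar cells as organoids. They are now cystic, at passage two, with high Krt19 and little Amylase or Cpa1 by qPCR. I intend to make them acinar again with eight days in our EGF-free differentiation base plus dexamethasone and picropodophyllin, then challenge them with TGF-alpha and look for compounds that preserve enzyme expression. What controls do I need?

Take dexamethasone and picropodophyllin out on day 4. They initiate the return to acinar identity, but leaving them in blunts the later rise in enzyme expression. Your screen would then have little acinar signal to protect.

Feed your base with 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2. Make complete changes into base without those two drugs on days 4 and 6, and start the challenge on day 8.

Before committing the library, pilot this schedule beside base alone and your eight-day exposure, collecting RNA on days 0, 4 and 8. Accept the starting material on its Amylase and Cpa1 levels. Loss of Krt19 or Mki67 would pass either drug schedule and cannot tell you which cultures have matured.

On each screening plate, include unchallenged wells and wells given TGF-alpha plus vehicle, all prepared with the same four-day treatment. Check that these controls separate clearly, and measure viability alongside expression. Recovery is only partial and declines with passage, so keep passages low and matched, and confirm your hits in freshly isolated acini.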